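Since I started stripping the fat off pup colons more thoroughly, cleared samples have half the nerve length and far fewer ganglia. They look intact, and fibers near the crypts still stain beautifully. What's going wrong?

You are most likely peeling off the outer muscle with the fat, and taking the myenteric plexus with it. That plexus lies between the longitudinal and circular muscle, very close to the surface in a pup, and pulling on the mesentery can lift it away as a nearly invisible film. What remains still looks like an intact tube, and the fibers near the crypts stain well because they lie deeper.

The loss is easy to miss even in micrographs, so build 3D surfaces from your existing autofluorescence and nerve stacks, and compare old and new samples from every side. Look for a missing outer layer, or steps where the muscle ends and the ganglia stop with it, and reslice doubtful patches into cross sections. To confirm, stain the stripped fat from your next dissection for HuC/D or TUJ1. A sheet of interconnected ganglia there settles it. A few H&E sections will also show which layers remain.

If the muscle is all there, the next possibility is that the surface dried or was crushed during the longer dissection. You would then expect patchy staining, with ganglia still recognizable on a nuclear stain. Keeping the tissue submerged in cold PBS and fixing promptly should cure that. Poor antibody penetration is unlikely to remove superficial ganglia while sparing the crypt fibers.

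For the next batch, hold the colon only by an end you will discard, and snip the fat with spring scissors without pulling, leaving a narrow mesenteric fringe. Trimming after fixation also helps because the tissue is firmer. A little fat does no harm, since you can mask it out along with incoming nerve bundles, or extend the dichloromethane step if you use solvent clearing. Try gentle trimming and thorough stripping on adjacent pieces of one colon to verify the fix.

Peeled samples can't give valid total nerve lengths or ganglion counts, so don't pool those totals with the earlier ones. Instead, trim every reconstruction, blind to group, to wall with both myenteric and submucosal plexuses intact, and compare per wall volume at matched positions. Samples with no intact wall may still serve for mucosal and submucosal measurements, provided you analyze the same layers in every sample.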